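A reporter for the endotoxin receptor TLR4 is meant to tell me whether a protein preparation is clean enough for immune cells. Yet protein from endotoxin-free E. coli can pass and still activate those cells, probably through lipoproteins that use another receptor.

Staining patient cells for the copper pump ATP7A has a similar gap. The pump shows up when gathered in the Golgi, so a plentiful but scattered variant looks degraded. Each test sees its target only if a further condition is met.

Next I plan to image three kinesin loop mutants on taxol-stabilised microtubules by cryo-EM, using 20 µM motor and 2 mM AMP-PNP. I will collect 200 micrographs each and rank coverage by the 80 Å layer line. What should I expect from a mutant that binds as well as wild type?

My score has a further condition too: the bound objects must repeat regularly. Anything present but irregular gets undercounted. Regular spacing is to this line what the right receptor is to the reporter, or Golgi residence to the stain. If the mutant sits rigidly, I expect a strong line. If it wobbles axially by about 15 Å, a simple model gives a quarter of the intensity, and I would call a full coat half empty.

Since the line reflects order as well as occupancy, I'll judge coverage from real-space averages. I'll sum segments without picking the decorated-looking ones, and compare density outside the wall with bare and saturated wild-type controls. Substantial density with a weak line goes down as disordered binding. I'll check any such mutant by co-sedimentation in the same buffer and AMP-PNP, including a tube without microtubules.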